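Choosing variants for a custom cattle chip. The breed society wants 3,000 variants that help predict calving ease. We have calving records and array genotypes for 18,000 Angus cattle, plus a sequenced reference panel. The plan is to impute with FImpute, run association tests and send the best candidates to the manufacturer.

Most people would first impute every filtered variant and rank the hits. However, stretches with abundant sequence variants and few array markers can crash a chromosome or silently supply unreliable candidates.

1. Locate these stretches beforehand by comparing both counts per megabase with chromosome medians, as no validated cutoff exists.
2. If a chromosome crashes, exclude its worst stretch from all inputs, reindex and rerun to recover candidates elsewhere. Report that gap as untested.
3. Flag the remaining stretches and cross-validate them before ordering probes, because poorly imputed hits waste chip space.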